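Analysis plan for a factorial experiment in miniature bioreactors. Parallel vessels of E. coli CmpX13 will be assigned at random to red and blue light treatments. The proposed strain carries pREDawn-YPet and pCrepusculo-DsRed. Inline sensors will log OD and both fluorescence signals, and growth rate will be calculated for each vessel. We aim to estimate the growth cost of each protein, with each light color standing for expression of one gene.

We will substitute pREDusk for pREDawn and keep blue light moderate. With the proposed strain, DsRed per OD is lower without red than with it, so the red factor would change both proteins and confound their costs. With inverter-free pREDusk, each reporter follows only its own color. Very strong blue is excluded because it may trigger either red circuit.

Zero red will be coded as high YPet expression. Maximal output will be roughly sevenfold lower, so we will plan replication for a potentially smaller growth effect.

Before the main run, vessels will cover a grid of both colors from zero to the working maxima, with 624 nm and 463 nm pulsed together for 20 seconds on and 180 seconds off. We will plot each reporter per OD against the other channel's color at every level of its own. Passing requires no trend beyond replicate scatter. A failure would show crosstalk without establishing its mechanism.

We will reinstate pREDawn only if higher output is necessary and it passes in triplicate. The primary analysis will use the pREDusk strain.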